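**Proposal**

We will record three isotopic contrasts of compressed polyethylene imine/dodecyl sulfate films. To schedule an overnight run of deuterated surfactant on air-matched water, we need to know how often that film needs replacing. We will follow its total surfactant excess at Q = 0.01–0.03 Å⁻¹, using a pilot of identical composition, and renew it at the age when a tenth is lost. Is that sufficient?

**Review**

Several contrasts of such a film raise the question of whether one structure is being imposed on all. A wrong constraint displaces error into other estimates, as a misplaced root distorts an evolutionary tree's branch durations. Here, bilayer patches beneath the monolayer that fit at about 40% coverage in two contrasts can be undetectable with deuterated surfactant on D2O, so tying them could mislead.

That requires transferring a value between compositions, however, and this schedule transfers none. The pilot matches the overnight film, and its excess comes from its own data. Whatever happens on D2O cannot change the interval. Run the pilot and schedule replacements as proposed.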